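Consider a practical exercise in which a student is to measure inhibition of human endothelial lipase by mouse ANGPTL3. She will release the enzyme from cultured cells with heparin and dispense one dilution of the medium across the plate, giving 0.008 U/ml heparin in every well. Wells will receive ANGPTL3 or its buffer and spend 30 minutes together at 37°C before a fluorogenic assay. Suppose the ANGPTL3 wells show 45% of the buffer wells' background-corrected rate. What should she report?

Divide the rate with ANGPTL3 by the rate in the ordinary buffer control, and subtract the result from one. Here, 1 − 0.45 gives 0.55, or 55% inhibition.

A different baseline is needed when test wells receive heparin that their controls lack. For unpurified human endothelial lipase from HEK 293T cells, 1 U/ml heparin can speed the loss of activity at 37°C while blocking ANGPTL3. Comparing such wells with untreated enzyme can make extra decay pass for inhibition.

In this exercise, every well has the same heparin concentration and spends the same time warm. Whatever activity is lost through incubation alone is already reflected in the buffer control. The concentration is also low enough to leave ANGPTL3 inhibition intact. The usual procedure therefore applies.

1. Keep the diluted enzyme cool until the plate is ready, since it decays much more slowly that way.
2. Dispense equal volumes into replicate wells, and add ANGPTL3 or an equal volume of its buffer. Include blanks without the enzyme.
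3. Incubate the plate for 30 minutes at 37°C. Some activity will be lost, but inhibition is markedly weaker at 4°C or 22°C.
4. Add substrate, and take the slope from the early, linear part of each fluorescence trace.
5. Subtract the blank slope and average the replicates for each condition.
6. Calculate 100 × [1 − (mean rate with ANGPTL3 / mean rate with buffer)].

There is no need for an additional heparin-only group, because the buffer wells already are that group. Nor does she need a decay time course, as she is making no claim about stability. She should keep her control and report 55% inhibition, stating the ANGPTL3 dose, heparin concentration and incubation conditions.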